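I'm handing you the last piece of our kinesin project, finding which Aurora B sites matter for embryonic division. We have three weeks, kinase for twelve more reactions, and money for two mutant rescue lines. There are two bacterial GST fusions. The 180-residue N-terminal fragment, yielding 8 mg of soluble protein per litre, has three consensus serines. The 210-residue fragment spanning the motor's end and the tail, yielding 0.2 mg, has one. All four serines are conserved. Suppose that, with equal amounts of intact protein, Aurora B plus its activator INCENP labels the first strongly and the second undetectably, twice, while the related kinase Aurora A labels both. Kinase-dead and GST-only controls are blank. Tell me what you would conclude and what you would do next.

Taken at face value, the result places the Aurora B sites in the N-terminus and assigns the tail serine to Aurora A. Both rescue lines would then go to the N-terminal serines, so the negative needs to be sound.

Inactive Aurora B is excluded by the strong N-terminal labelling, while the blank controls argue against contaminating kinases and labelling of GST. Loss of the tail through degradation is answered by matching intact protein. Misfolding, however, is untouched by any of these controls. Cutting through a motor exposes surfaces that normally pack inside it, and a soluble yield of 0.2 mg against 8 mg is consistent with a chain that collapses or aggregates. Such protein can look intact on a gel while hiding a good site. Aurora A may label a different residue or cope with a different conformation, so its signal does not validate the Aurora B blank.

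The N-terminus is therefore a substrate in vitro, while the fourth serine remains an open candidate. It is as conserved as the others, and their strong labelling says little about which matters for division.

Since the suspected obstacle is the surrounding partial domain, the next experiment should trim it away. Two overlapping fragments of about 120 residues or fewer should be made, each keeping native sequence on both sides of the serine. Assaying them and their alanine versions in duplicate takes eight reactions and leaves four spare.

Rescue cloning can proceed meanwhile, but the lines should await that result. Reproducible labelling that disappears with the substitution earns this serine its own line, beside the N-terminal triple alanine, although it would not prove phosphorylation of the native motor. The site should be set aside, provisionally, only if the shorter pieces are soluble and still unlabelled.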